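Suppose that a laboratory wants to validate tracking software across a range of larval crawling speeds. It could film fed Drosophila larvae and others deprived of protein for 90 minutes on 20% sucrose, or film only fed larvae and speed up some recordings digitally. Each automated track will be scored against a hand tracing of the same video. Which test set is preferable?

The dietary option changes several things in the animal at once, which causes trouble whenever an effect is credited to just one of them. Larvae on this much sugar probably lose water as well as going without protein. Their crawling returns to normal after 15 minutes on water, so their appetite for yeast cannot establish why they hurry.

Here, though, no motive is being assigned. Software and human are measuring the same path, and whether thirst or hunger produced it cannot change how well they agree.

Choose the sucrose treatment, which supplies real fast crawling with natural changes of body shape. Film both groups at the same frame rate, and plot automated against manual speed.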